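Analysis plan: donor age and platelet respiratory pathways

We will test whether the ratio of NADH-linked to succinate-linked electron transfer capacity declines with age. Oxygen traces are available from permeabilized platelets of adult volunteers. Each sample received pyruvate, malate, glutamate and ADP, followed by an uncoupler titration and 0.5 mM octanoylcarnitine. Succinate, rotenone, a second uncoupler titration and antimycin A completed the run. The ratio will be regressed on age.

These traces arise from cumulative injections, so each plateau reflects everything already in the chamber. Although octanoylcarnitine is a fuel, it can decrease uncoupled platelet respiration on NADH-linked substrates. Taking the last plateau before succinate could therefore shrink the numerator and mimic a weak NADH pathway.

The numerator will be the uncoupled plateau immediately before octanoylcarnitine. The denominator will be the retitrated plateau after rotenone. We will subtract antimycin-resistant flux from both before forming the ratio and fitting the regression. Runs without a stable plateau before octanoylcarnitine will be excluded.

Because the inhibition has no established magnitude or mechanism, we will apply no fixed correction. We will describe it as 1 − (flux after/flux before), using corrected readings adjacent to the injection. Paired runs on fresh samples, substituting vehicle, will assess drift and check that the denominator is unaffected. Agreement after rotenone cannot rule out NADH pathway inhibition, since that pathway is then blocked.

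A downward step will not be interpreted as impaired fatty acid oxidation, which would require a separate, coupled, ADP-stimulated assay.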